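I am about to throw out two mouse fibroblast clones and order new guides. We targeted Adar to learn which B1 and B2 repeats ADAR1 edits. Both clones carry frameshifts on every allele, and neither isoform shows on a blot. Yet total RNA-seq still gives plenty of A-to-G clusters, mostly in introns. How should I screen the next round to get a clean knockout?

Keep the clones. Nuclear ADAR2 also edits intronic repeats, so a complete ADAR1 knockout can look just like this. In human cells, nearly half of clustered editing can remain. Findings vary between labs, so test the explanation in your fibroblasts.

Delete Adarb1, which encodes ADAR2, in your clones, and sequence wild-type, single and double knockout cells together. Define clusters in pooled wild-type data by joining same-type mismatches within 100 nucleotides and requiring five sites. Wherever coverage is adequate, compute E = G/(A+G) across reference adenosines in each genotype.

A cluster is real if E falls by at least 85% in the double knockout, however strong it stays in your present clones. It is false if it barely moves, and ambiguous in between. For real clusters, ADAR1 dependence is [E(wild type) − E(single)]/[E(wild type) − E(double)]. Summarize introns and untranslated regions separately.

Finally, call clusters independently in each knockout, with C-to-T and G-to-A as noise controls. If editing-type clusters outnumber the controls in your clones but drop to their level after Adarb1 deletion, ADAR2 was responsible.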